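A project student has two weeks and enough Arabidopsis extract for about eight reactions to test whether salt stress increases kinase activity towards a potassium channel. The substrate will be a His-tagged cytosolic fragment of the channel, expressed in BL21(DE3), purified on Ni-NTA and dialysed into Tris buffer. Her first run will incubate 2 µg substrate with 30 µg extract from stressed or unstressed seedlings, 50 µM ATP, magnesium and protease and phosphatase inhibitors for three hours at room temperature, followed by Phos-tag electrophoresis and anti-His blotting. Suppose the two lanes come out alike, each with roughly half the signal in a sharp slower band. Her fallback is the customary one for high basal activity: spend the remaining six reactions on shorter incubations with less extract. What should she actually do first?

Shorter incubations with less extract make sense if the extract produced the slower band and the reactions ran to a plateau. Three hours with 30 µg could certainly hide a difference in rate, but I notice that only half the substrate has shifted. That could reflect ATP depletion, since crude extract can consume 50 µM quickly, or a partly misfolded substrate, or a balance with residual phosphatase activity. Each is possible, but each assumes that the band appeared during the incubation, and neither lane tells me that.

Could it have been there already? Bacterial expression usually gives an unphosphorylated substrate, and a channel fragment should not phosphorylate itself, so I wouldn't predict prior phosphorylation. However, Phos-tag mobility is not proof of phosphate. A single Ni-NTA step can leave both full-length and truncated tagged protein, and anti-His would detect both. Cleavage in the extract could also give a doublet, although the inhibitors make that less likely. A sharp band at the same proportion in two different extracts is just what a pre-existing second species would look like, and I have no substrate-only lane to exclude it.

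If that is the explanation, the titration would spend all six remaining reactions reproducing the same doublet. Checking takes a day or two and no extract, so I am confident it should come first, even though I can't yet say what the band is.

I would have her run the untouched substrate on Phos-tag, with and without lambda phosphatase, beside any leftover sample from the first run. If the stock gives only the fast band, the shift depends on extract and she can go ahead with shorter, more dilute reactions. If the slower band is already there, she should dephosphorylate or repurify the substrate, according to whether phosphatase removes it, before using any more extract.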